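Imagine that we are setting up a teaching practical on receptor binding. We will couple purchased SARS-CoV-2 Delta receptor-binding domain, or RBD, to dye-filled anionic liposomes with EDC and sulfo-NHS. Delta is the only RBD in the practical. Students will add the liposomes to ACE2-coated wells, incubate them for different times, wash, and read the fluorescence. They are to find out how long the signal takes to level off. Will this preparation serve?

Yes, it will. Think about when the attachment chemistry becomes a concern. On anionic liposomes, direct EDC/sulfo-NHS coupling can wipe out the ACE2 signal of certain RBD variants that are perfectly able to bind. Someone ranking a panel could then mistake an effect of coupling for a property of the variant. That is why, for a comparison of variants, we attach them all through the same biotinylated C-terminal Avi-tag.

Now look at our reagent list. It has one RBD on it, and that RBD is Delta, which binds ACE2 well after direct coupling. The thing our students will vary is incubation time, and every well receives the same conjugate. Ordering a tagged construct would add expense without helping them answer their question.

So we couple the Delta RBD as planned and give each well the same amount of liposomes. The students subtract their usual blanks, plot fluorescence against time, and choose the shortest incubation that reaches the plateau.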